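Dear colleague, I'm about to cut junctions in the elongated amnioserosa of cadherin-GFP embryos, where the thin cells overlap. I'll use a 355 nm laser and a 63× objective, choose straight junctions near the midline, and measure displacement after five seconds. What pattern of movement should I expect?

Your prediction has to allow for aiming by a surface outline in a very shallow tissue. A destructive pulse has depth, so it can injure whatever lies just under the target, and the response to both injuries gets credited to one.

Here, nuclei often reach beyond their own cell's apical outline and sit beneath junctions, invisible in your cadherin channel. Expect mostly inward movement, perhaps with occasional outward cases. Those correlate with nuclear hits, though the mechanism and exact frequency are unknown. Read literally, they would understate compression and suggest tensed junctions that may not exist.

Cross in histone-RFP, and take a stack down through the nuclei just before firing. Pick sites with no nucleus underneath, from any cell, leaving a margin set by the damage in pilot cuts. Image the nuclei again afterwards, score hits without knowing the direction, and list those cuts separately. Consider local tension only if outward movement persists with the nuclei intact.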